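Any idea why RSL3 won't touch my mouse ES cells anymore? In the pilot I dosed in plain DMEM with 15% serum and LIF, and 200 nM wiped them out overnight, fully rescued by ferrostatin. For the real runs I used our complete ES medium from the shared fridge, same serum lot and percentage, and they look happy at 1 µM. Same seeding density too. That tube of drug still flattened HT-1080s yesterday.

I'd bet on β-mercaptoethanol, usually present at 0.1 mM in complete ES medium. It boosts cysteine supply and may scavenge radicals, and can blunt even a direct GPX4 inhibitor like RSL3. That protection doesn't hold in every system, so confirm it in your cells. Your HT-1080 result suggests the drug is fine.

- Check the shared recipe, including any B27, N2 or ITS. Vitamin E in standard B27 strongly blocks ferroptosis, and selenium raises GPX4.
- Run RSL3 from 1 nM to 3 µM in pilot medium, pilot medium plus β-mercaptoethanol, and complete medium, each with vehicle and ferrostatin controls. If only complete medium protects, add back its other supplements individually.

For the real runs, rinse and dose in your own pilot medium, using it for drug dilutions too, with a vehicle control to check that the cells tolerate it. If resistance lingers, switch a day earlier.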